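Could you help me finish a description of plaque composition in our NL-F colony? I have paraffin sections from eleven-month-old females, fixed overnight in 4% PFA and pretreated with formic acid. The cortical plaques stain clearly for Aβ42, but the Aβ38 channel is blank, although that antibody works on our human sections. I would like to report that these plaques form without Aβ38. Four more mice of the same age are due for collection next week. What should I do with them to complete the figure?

Reporting that these plaques lack Aβ38 could turn a preparation artefact into a finding. PFA with formic acid retrieval can leave this peptide undetectable in NL-F brain. Human plaques tolerate similar handling and Aβ42 is little affected, so neither of your positive stains rules this out.

Use next week's mice to compare fixatives within each animal.

1. Prepare Bouin's fluid from 75 mL saturated aqueous picric acid, 25 mL 37% formaldehyde and 5 mL glacial acetic acid. Keep picric acid wet, as it is explosive dry.
2. Perfuse with PBS and halve each brain. Put one half directly into Bouin's for a day and the other into PFA.
3. Embed both, cut at 6 µm, dewax and treat for four minutes with 98% formic acid.
4. Double-label Aβ38 and Aβ42, keeping exposures equal.
5. Confirm dense cores with thioflavin S on neighbouring sections spared the formic acid.

If Aβ38 appears with Bouin's, build the figure from that tissue. The effect is known only qualitatively, and its mechanism is unproven. Meanwhile, describe the blank channel as possibly artefactual.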